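Dear Tomas,

A forest score of 40 on a merged land cover map may mean patchy woodland, or merely that the source maps disagree. Disagreement spreads the score thinly across categories, so a plant growing in poorly mapped hills can seem to avoid forest, grassland and cropland all at once.

Brain imaging has its own version. Dopamine scans are resized to a template and scored on a fixed number of their brightest points. In small heads, those points cover only the intense core of the target, which flatters the result. In each case, something incidental gets read as biology.

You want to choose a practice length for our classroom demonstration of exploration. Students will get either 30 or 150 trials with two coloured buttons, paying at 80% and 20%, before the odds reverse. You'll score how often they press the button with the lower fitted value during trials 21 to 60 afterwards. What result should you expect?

Your conditions may differ in a second quantity that feeds the score, and a score shifts with such a quantity even when its intended subject stays put. Here practice can deepen habit, which would lift the number as a small head does. If habit is still growing after trial 30, expect the longer practice to look more exploratory, and to win your comparison undeservedly. I can't predict by how much.

After reversal, pressing the lower-valued button usually means pressing the old favourite. Your late window retains this problem, because values catch up dozens of trials before habit need fade. Identify each student's favourite beforehand, then split the later lower-value presses by direction, with denominators. If the excess consists of returns to that favourite, especially in runs despite losses, suspect habit or slow relearning. For the demonstration itself, use the plateau before reversal.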